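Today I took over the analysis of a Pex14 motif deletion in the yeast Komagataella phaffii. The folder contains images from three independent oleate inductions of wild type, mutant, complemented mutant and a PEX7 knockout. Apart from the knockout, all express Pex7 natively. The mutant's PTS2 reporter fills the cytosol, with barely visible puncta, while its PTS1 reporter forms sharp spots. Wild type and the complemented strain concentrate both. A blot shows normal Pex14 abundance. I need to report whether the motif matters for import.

My first question is whether these conditions could be hiding anything I need. Pex7 is reused, and a generous supply can make a damaged pathway look healthy. Had the mutant resembled wild type, I would lower Pex7 to a level that wild type tolerates, retest, and look for trapped carrier. But this mutant already leaves its PTS2 cargo in the cytosol. Whatever reserve it has is not masking the defect, so I can analyze the existing images in the usual way.

First, I'll confirm that acquisition settings match across strains, subtract background, and discard saturated cells, since clipped spots would understate import.

Second, I'll draw peroxisome masks from the PTS1 signal. Drawing them from PTS2 would select the mutant's few best organelles and make it seem healthier than it is. I'll sample the cytosol away from both puncta and vacuoles.

Third, I'll calculate the organelle-to-cytosol ratio for each reporter in each cell, then summarize each induction separately. That gives me three biological replicates per strain, however many cells I measure.

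Fourth, I'll compare the mutant with wild type and report the difference with its uncertainty. The knockout supplies the baseline for judging whether any PTS2 import remains.

Fifth, I'll check the alternative explanations. Normal PTS1 ratios would argue against general import failure, and recovery in the complemented strain would tie the phenotype to the deletion. The blot already argues against simple loss of Pex14.

If the numbers agree with what I see, I'll write that the motif is required for efficient PTS2 import at native Pex7 levels. I won't assign the fault to entry or recycling, because these images cannot separate them. That would be a separate project, and the question I was given needs no new strains.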